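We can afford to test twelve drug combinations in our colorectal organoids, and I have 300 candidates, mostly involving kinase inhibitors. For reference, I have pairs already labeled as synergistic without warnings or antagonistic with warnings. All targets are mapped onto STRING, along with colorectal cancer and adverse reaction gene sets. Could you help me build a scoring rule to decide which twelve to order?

Most people would first reward short paths to cancer genes and penalize short paths to toxicity genes. That penalty could discard your best candidates, because synergistic pairs without warnings usually sit closer to both.

Build the score from propagation. On STRING edges above 400, repeat p ← 0.5Wp + 0.5p₀ until stable, where W is the normalized adjacency matrix and p₀ weights the pair's pooled targets equally. Take non-seed genes above the elbow of the sorted probabilities, and compute positive-tailed, preranked normalized enrichment scores for sets of 5–500 genes.

Within training folds, retain disease sets scoring higher in synergistic pairs and toxicity sets scoring higher in adverse pairs. Heart and nerve toxicity sets may fail this requirement. In those same folds, choose cutoffs maximizing balanced accuracy. Disease sets vote +1 above their cutoff and −1 below, and toxicity sets do the reverse. Average within categories, then across both, and order from the highest positive scores.

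Check held-out specificity first, since half or more of adverse pairs may slip through. Your twelve will still need toxicity testing.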